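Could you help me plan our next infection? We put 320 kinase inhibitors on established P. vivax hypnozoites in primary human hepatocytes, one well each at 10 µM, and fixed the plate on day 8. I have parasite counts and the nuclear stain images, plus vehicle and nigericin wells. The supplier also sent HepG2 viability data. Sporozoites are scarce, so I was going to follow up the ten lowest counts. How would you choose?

Your ten lowest counts could omit a good compound. A damaged hypnozoite stays visible until it is cleared, which seems to depend on a healthy hepatocyte. As the dose becomes toxic, counts often climb back up. An inhibitor that works at 1 µM and harms cells at 5 µM could look inert on your plate.

1. Count nuclei in every image. HepG2 viability is a poor substitute.

2. Score inhibition as 100 × (vehicle − test)/(vehicle − positive control). Use 200 nM nigericin, and aim for 40–50 hypnozoites per vehicle well.

3. Advance nontoxic compounds above about 75% inhibition.

4. Reserve wells for every compound that cost about 20% or more of the nuclei, including those with no parasite reduction. This is the most important change to your plan. With sporozoites scarce, try 1 and 0.1 µM first. Most will be nonselective, and nobody knows how many you will recover.

5. Run candidates from both groups in duplicate through twelve threefold dilutions from 50 µM. Count nuclei again, because single wells often miss toxicity.

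6. Find the CC20, the concentration giving 20% nuclei loss, or state a bound. Before fitting a sigmoid, exclude points that are both toxic and rebounding, since they can lower the fitted maximum and distort the EC50. Leave them on the graph.

7. Accept only inhibition that repeats at doses with no nuclei loss. Losing just 15–20% of nuclei can accompany nonspecific parasite reductions, and a threefold gap between the toxicity and parasite EC50s is insufficient by itself.

The explanation for the rebound is unproven, so check that yours coincides with host damage. Otherwise, look at precipitation, dispensing and segmentation. Finally, read any suspected slow-clearing compounds at days 12–20, because even primaquine and tafenoquine look largely inactive at day 8.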